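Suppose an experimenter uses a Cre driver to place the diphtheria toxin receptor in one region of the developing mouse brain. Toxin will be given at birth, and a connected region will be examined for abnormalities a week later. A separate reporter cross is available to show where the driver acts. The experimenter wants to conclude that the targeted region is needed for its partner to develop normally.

Begin by imaging the reporter at the age of dosing, in addition to the endpoint.

1. Why is the endpoint image insufficient?

A depleted population may no longer be labeled. With the thalamic driver Slc6a4-Cre (208Ito), faint EYFP in somatosensory layer 6 is present at birth and absent a week later, yet ablation at birth costs that layer around half its marker-positive neurons. Other drivers need checking for the same problem.

2. How is the real extent of the lesion established?

Count all populations labeled at either age, including dim ones, using fixed-width strips in cortex. Calculate 100 × ablated count / control count, with toxin-treated Cre-negative animals as controls. Counting is necessary because labeling does not guarantee loss.

3. What should be concluded if a second population is depleted?

The abnormality could come from either loss. Recreate the intended lesion without the driver, and separately remove the second population to a comparable degree. Assign the abnormality to the target only when those experiments support doing so.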